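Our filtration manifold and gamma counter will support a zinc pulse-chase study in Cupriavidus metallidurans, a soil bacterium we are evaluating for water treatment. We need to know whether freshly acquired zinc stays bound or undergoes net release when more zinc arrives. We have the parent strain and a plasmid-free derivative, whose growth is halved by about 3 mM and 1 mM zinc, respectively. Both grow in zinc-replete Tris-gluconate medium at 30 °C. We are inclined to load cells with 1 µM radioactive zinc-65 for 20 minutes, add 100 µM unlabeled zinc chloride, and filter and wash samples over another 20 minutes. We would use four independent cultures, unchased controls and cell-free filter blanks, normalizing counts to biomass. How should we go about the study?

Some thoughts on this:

Adding 100 µM unlabeled zinc lowers the specific activity of the medium about a hundredfold, but leaves the tracer available. If import is far from saturation, total influx rises with concentration and zinc-65 keeps entering at nearly its previous rate. What matters is whether this could hide release. As exchange proceeds, the mobile cellular pool approaches the medium's composition of about one percent pulse-derived zinc. To hold its original counts, that pool would have to reach roughly a hundred times the amount acquired during loading. Zinc-replete cells regulate their content through efflux, so even if loading supplied only a tenth of their zinc, masking would require about a tenfold expansion. That is unlikely. Continued entry may soften the decline, but it cannot create a false one, and net release is the quantity sought.

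Toxicity could produce a misleading loss through leakage. However, the chase is thirtyfold below the parent's half-inhibitory concentration and tenfold below the derivative's, and lasts only 20 minutes. The derivative lacks the plasmid-borne Czc system but retains chromosomal exporters, including ZntA, so substantial damage is improbable.

Precipitated or filter-bound zinc could inflate the counts. Tris medium is low in phosphate, gluconate helps keep zinc dissolved, and the cell-free blanks will reveal what remains. Growth is similarly minor, because a doubling time of several hours adds only a few percent of biomass during the chase, and the unchased controls share that change.

Some label will sit on the cell envelope, where unlabeled zinc can displace it without any transport. Cell-free blanks cannot measure this fraction, and its displacement could be mistaken for release from inside the cells. A chelating wash removes most of it.

The study should go ahead as designed, with a brief, cold EDTA-containing wash applied identically to all filters. Confidence is fairly high that it will answer the question. A fall from pre-chase counts, absent in unchased cultures, will show net release of freshly acquired zinc, even if total cellular zinc rises.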